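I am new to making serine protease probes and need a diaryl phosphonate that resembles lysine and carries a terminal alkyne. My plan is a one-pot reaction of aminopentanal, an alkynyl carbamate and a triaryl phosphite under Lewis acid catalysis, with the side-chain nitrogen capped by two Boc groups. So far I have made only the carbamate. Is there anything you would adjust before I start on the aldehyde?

Yes, build 5-azidopentanal. Your doubly capped aldehyde will probably return no more than 5%, possibly through Boc loss and cyclisation. The azide should give around two-thirds even alongside your alkyne, though reports are scarce, so try a little first. Shield it, keep quantities small and avoid distillation.

Allow 16 hours at room temperature, excluding reductants. Triphenyl phosphite needs catalytic copper(II) triflate in dichloromethane, while its 4-acetamido analogue needs boron trifluoride etherate in acetonitrile. Afterwards, about three days with triphenylphosphine resin in THF and a little water will free the amine.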